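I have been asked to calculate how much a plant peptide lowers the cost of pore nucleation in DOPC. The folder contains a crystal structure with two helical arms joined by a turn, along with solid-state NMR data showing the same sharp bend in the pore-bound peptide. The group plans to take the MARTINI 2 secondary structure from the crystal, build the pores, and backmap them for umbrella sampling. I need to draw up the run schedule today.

These profiles come from short atomistic windows that inherit their peptide conformations from the coarse-grained stage. That causes trouble when a peptide really spans the membrane as a helix but is given a hinge, because it can get stuck in a U shape and overstate the cost by tens of kJ/mol. In that case I would make every residue helical. Our NMR data show a sharp bend within the pore itself, though, so the turn belongs in the model. I will follow the group's plan.

1. I will define ξ as the smoothed fraction of slices in a transmembrane cylinder that contain water or phosphates. Slices will be 0.2 nm thick in MARTINI and 0.1 nm atomistically, with their number chosen so that each flat, bare bilayer gives about 0.2.
2. With peptides adsorbed on one leaflet, I will pull to ξ = 0.7 over 50 ns at 30,000 kJ/mol and hold for 5 µs. If none lines the defect, I will restart with the target raised by 0.025.
3. I will continue to ξ = 1 in increments of about 0.1, waiting 500 ns at each.
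4. I will take windows every 0.05 through 0.7 and every 0.025 thereafter, equilibrate each for 500 ns, and backmap.
5. Atomistic windows will run for about 50 ns, at 5,000 kJ/mol through 0.7 and 10,000 above it. I will drop the first 10 ns before weighted histogram analysis.
6. I will repeat the whole preparation for three replicas and a peptide-free control.

Labs have had mixed results with this workflow, so it needs checking on our peptide. I will count bent and spanning peptides on both sides of backmapping, confirm that tilts settle, and see whether the profile flattens where lining starts. The crystal assignment stays as it is.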